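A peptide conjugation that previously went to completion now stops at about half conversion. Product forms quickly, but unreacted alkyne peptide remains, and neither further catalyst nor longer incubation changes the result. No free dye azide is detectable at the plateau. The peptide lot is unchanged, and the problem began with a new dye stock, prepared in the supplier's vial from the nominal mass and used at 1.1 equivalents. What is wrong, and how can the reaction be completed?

The dye azide is running out, most likely because the new stock is only about half as concentrated as assumed. Fast product formation shows that the chemistry works, and a failed catalyst would leave unused azide. At 1.1 equivalents, there is almost no margin for error.

To confirm this and rescue the batch, add another nominal 1.1–1.5 equivalents of dye to a small aliquot, with fresh ascorbate and copper/ligand, since the original catalyst has probably oxidized. If conversion resumes, treat the remainder likewise and continue until the peptide is gone and a little free azide persists.

There are three plausible reasons for the shortfall, in this order:

1. The vial held less dye than stated, or some never dissolved. Small fills are approximate, and material can lodge in the cap or remain as a film. Spin the vial down, vortex and sonicate it, then measure the absorbance of a dilution using the supplier's extinction coefficient and solvent. A reading near half the expected value confirms a weak stock.

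2. The concentration was miscalculated. Check the solvent volume, pack size and this lot's formula weight, including counterions. This also gives a low absorbance, and relabeling the stock fixes it.

3. Some of the dye lacks a working azide. Absorbance will then be normal, so run LC-MS on the stock and look for other colored species, particularly the amine at 26 Da below the azide. Extra stock can compensate if the impurity separates cleanly, but a replacement lot is better.

If the stock passes both checks, spin down the reaction and look for a colored pellet. A different salt form may be less soluble, in which case 20–30% DMSO should help. If added, dissolved azide goes unconsumed despite fresh catalyst, check the remaining peptide's mass for damage and purify the conjugate already formed.

For future runs, standardize each stock by absorbance, use 1.3–1.5 measured equivalents, and store dry, dark aliquots at −20°C.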